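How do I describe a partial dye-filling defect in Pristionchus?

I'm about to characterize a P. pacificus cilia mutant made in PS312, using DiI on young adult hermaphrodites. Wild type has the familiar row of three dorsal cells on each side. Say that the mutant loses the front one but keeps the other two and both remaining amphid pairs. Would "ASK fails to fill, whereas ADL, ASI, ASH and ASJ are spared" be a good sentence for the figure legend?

A DiI pattern arises when certain neurons take up dye at their sensory endings and it spreads through their membranes to the cell bodies. You see only the cells that fill, so similar rows in two species need not contain the same neurons.

In P. pacificus, that row is most likely ADF, ASK and ADL from front to back. The rear cell, AM2, is well supported as ADL, having the only amphid axon that avoids the commissure and forks dorsally and ventrally. The front cell, AM9, has two cilia on a bulbous base, which points to ADF. Your sentence therefore probably misnames all three dorsal cells.

Establish the row in wild type, where it is complete:

1. Rinse well-fed young adults once with M9 and split them into a DiI batch and a DiO batch. Prepare mutants for DiI alongside.
2. Soak each batch in 300 µl M9 with its dye at 1:150 (6.7 µM) for two hours at about 23°C.
3. Rinse twice with 800 µl M9, then allow about 30 minutes on NGM seeded with OP50.
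4. Compare the wild-type batches. DiO fills only AM2 and AM8, so expect one dorsal cell per side. If it sits where the rear DiI cell does, call it AM2, with AM4 next and AM9 in front. Otherwise, test the stain on C. elegans and trace axons before assigning names.
5. Name AM1 (ASH) and AM8 (ASJ) from position and DiI as usual.
6. In the mutant, locate AM2 by its position and axon route, then work forward to see which cell is unstained.

The ADF and ASK names are still provisional, so lead with the AM numbers, which will survive any renaming. For the outcome you describe, write: "AM9 (likely ADF) fails to fill with DiI, whereas AM4 (likely ASK), AM2 (ADL), AM1 (ASH) and AM8 (ASJ) still fill."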